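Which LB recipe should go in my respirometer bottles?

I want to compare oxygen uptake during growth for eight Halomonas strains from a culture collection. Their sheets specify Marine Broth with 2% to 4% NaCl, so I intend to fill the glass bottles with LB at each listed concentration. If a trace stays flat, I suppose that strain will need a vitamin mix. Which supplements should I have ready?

Have NaCl ready first. Around one Halomonas strain in five fails in LB at its listed salt level, mostly those listed at 5% or less, like yours. Simply going to 8% rescues about three quarters of the low-salt failures. This is known mainly from microplate turbidity, but a culture that fails to grow will also use little oxygen, so a flat trace cannot diagnose a vitamin shortage.

Mix 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, with any premixed salt counted in that total. Raise precultures in it at the nearer of 28 °C and 37 °C to the recommended temperature, with Marine Broth as a viability control. Allow frozen inocula 14 days, and retry poor growers at 20 g NaCl per litre.

Inoculate bottles of the same medium at OD600 0.05 against a matching blank, and take a final OD600 to confirm growth in the bottles. Label each trace with medium and NaCl. Leave the vitamins off the order, and begin at 8% with 2% in reserve.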